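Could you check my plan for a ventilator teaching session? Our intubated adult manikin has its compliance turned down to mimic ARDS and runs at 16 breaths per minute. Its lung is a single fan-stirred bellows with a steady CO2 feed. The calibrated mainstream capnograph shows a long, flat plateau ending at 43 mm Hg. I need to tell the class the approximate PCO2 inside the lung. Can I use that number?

Yes, report about 43 mm Hg. In patients with ARDS, unevenly ventilated and perfused lung units leave end-tidal PCO2 well below arterial PCO2. There, a 10-second end-inspiratory hold followed by a 4-second expiration closes the average gap, probably by letting gas equilibrate and slow units empty. Your lung is one stirred chamber, so it has no slow units and no blood to equilibrate with. Once the tubing gas has cleared, the sensor sees chamber gas, as the flat plateau indicates. Keep your settings and read the ordinary end-tidal value.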